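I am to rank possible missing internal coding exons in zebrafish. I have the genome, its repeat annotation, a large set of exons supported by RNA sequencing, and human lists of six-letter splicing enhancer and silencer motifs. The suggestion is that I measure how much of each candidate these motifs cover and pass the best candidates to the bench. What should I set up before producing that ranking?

These are human motifs applied to a fish. In human internal coding exons, comparing coverage with the flanking introns beats exon-only scoring, by roughly ten accuracy points for silencers. If zebrafish behave similarly, the suggested ranking wastes information, but that transfer isn't established.

I'll first collect known exons and apparently unused intronic look-alikes, matched for splice-site strength, length and repeat class. Exons need at least 46 nucleotides, and introns 126. For each combined list, ESEcomb (enhancers) and ESScomb (silencers), De is the covered fraction of the sense-strand exon, minus 3 nucleotides per end. Di pools 100 intronic nucleotides per side, skipping 20 upstream and 6 downstream. On held-out sequences, I'll compare areas under the ROC curve for De, Di, logistic regression on both, and (De − Di) / max(De, Di), taking zero when both are zero.

My benchmate asks, "Why would the introns help, and do you need to know?"

Splicing might sense the difference, or two measurements might just beat one. My test works either way. If flanks add nothing, I'll keep De. Otherwise I'll use the winner, with cross-validated cutoffs.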